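Ordinary bench work can harm cells in ways that get blamed on their biology. I've been reading about mouse intestinal organoids: just after being broken up for passage, they are vulnerable to an interferon gamma dose that rested fragments tolerate. Nobody knows why, but the dose looks inherently toxic.

Then there are yeast mutants that can't make the sugar trehalose. Diluting them in saline for counting kills some, probably osmotically, and those deaths distort survival estimates. Both losses depend on a step I'd barely record.

Now for my own job.

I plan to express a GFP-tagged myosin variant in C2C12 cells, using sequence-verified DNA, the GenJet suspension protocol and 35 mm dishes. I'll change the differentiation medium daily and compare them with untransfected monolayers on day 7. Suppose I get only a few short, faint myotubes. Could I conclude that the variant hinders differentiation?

Only my test cells get manipulated just before performing, and that alone can make cells fail. Detachment is my fragmentation or dilution, and the variant would take the blame. Suspension transfection with GenJet itself produces this appearance, perhaps by stressing cells that need contact to fuse. So I couldn't conclude that.

I'll transfect attached myoblasts at about 95% confluence instead: 200 µL serum-free DMEM to cover them, plus 200 µL containing 2 µg DNA complexed with 8 µL GenJet. After 20 minutes I'll add 2 mL growth medium, then differentiate 3.5 hours later, treating a wild-type myosin control identically.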